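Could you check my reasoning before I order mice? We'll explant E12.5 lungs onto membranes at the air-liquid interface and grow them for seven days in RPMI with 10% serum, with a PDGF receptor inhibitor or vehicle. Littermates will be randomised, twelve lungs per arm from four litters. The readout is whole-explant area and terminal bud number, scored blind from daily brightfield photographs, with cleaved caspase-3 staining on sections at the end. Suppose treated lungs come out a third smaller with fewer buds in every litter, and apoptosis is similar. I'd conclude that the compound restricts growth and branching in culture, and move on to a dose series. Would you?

The lungs enter the experiment with some variation in stage and starting bud number, even within a litter. Randomising littermates spreads that variation across the arms, and the first photographs record it. A difference that recurs in all four litters would be hard to attribute to one unusually advanced or delayed pregnancy.

Once in the medium, the compound could bind serum proteins, degrade or stick to the membrane. Those losses would lower the effective exposure and might hide an effect, but they would not create the one you describe. The solvent is covered by the vehicle arm. Seven days in RPMI with serum will not reproduce development in the embryo, yet both arms share those conditions and your claim is confined to culture. The inhibitor could also reach other kinases, which would matter if you were attributing the result to PDGF receptors. You are attributing it only to the compound.

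The tissue then becomes a two-dimensional image, where a thicker, less spread explant could look smaller without having less mass. Bud number gives you a second measure that depends less on spreading, and the daily series shows whether the arms diverge before crowding makes buds hard to count. Blind scoring protects both measures. Cells that died early could have been cleared before the final sections, so similar cleaved caspase-3 staining speaks only to apoptosis at the end. That limits what you can say about mechanism, but the explants would still have grown and branched less. Likewise, fewer buds could follow from reduced growth, and your wording does not claim that the two effects are independent.

Yes, I would draw the same conclusion from that result. The dose series is the useful next experiment, since it will show whether the effect is graded and appears at concentrations plausible for the intended target. Order the mice and run the design as it stands.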